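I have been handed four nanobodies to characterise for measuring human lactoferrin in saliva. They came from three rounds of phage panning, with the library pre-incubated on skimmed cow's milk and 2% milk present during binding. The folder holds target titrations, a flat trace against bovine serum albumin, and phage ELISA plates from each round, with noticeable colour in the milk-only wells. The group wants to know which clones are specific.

Albumin is unrelated to lactoferrin, so that flat trace says little about discrimination. What did these phage meet that resembles the target? Cow's milk contains bovine lactoferrin. I would like to assume the pre-incubation removed anything that binds it, but such clones can survive both depletion and panning in milk, and may bind the relative as tightly as the target. The evidence is too thin to say how often, so I need to measure it.

1. I will list the proteins in every blocker used and look for other relatives, by fold as well as sequence.
2. I will compare target and milk-only wells for each round. That colour could come from cross-reactive clones.
3. I will test purified bovine lactoferrin first, noting its iron loading because that affects conformation. This is the control most likely to change my answer.
4. I will keep albumin as the unrelated control and, if there is room, add cytochrome c, which is positively charged like the target.
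5. I will titrate both lactoferrins identically. For roughly micromolar binders, that means twofold steps from about 0.08 to 10 µM, going lower if responses saturate. Unrelated proteins need only the top concentration.
6. I will run the unselected parent scaffold against the same panel to see whether binding was acquired.
7. I will report Kd(bovine)/Kd(human) for each clone, using one assay orientation and fitting model. Any Kd above my highest concentration is approximate, and oligomers on a dense surface give only apparent affinities.

A ratio near one means no discrimination. Binding to bovine lactoferrin with the other controls negative suggests a shared epitope, while binding to unrelated proteins suggests stickiness. If no clone is selective enough, I will propose changing blocker, counter-selecting with purified bovine lactoferrin and measuring again.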